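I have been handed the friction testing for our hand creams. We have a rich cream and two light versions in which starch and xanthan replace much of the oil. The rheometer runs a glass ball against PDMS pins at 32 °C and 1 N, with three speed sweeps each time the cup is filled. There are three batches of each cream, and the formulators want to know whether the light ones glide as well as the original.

I should keep all three sweeps apart, including the first, and average only sweeps of the same number across fresh fillings. Rubbing and warmth alter a cream, so each sweep meets a different material. Friction may fall further in the thickened creams, letting them catch up with the rich one. If I threw out sweep 1 as running-in, I could lose nearly the whole difference, and averaging all three would dilute it.

1. I will give every filling the same history: three rising logarithmic sweeps at 32 °C and 1 N, each after five minutes of rest. Each batch gets three fillings and one pin set, cleaned between fillings.

2. For sweep k at speed v, I will calculate mean μ_k(v) = Σ_j μ_jk(v)/N over the N fillings, with its standard deviation. Claims about a recipe must hold across the batches.

3. I will plot friction against log speed in one panel per sweep and compare creams within panels. The first shows nearly intact cream, and the others show increasingly worked cream. I will keep the slowest speeds, since differences may be largest around the boundary friction peak.

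4. At that peak, I will calculate (μ₁ − μ₃)/μ₁ for each filling and compare this drop between creams.

5. I will check the pins. If high initial friction returns with every refill, permanent wear cannot explain the drop, and drops that differ by cream point further toward the sample. If only new pins show it, conditioning is likely, and discarding those first sweeps is reasonable.

I will pool sweeps only if they agree within replicate scatter for every cream. My expectation rests on limited evidence from food emulsions, so steps 4 and 5 must tell me whether it holds here. I also cannot say which sweep best represents use on skin.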